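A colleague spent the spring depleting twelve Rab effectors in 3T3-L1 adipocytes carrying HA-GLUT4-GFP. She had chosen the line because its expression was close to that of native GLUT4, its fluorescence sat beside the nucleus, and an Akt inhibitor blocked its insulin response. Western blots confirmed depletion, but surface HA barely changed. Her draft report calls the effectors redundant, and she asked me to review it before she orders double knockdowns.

Vetting a line by expression, localisation and inhibitor response is customary, but a line can pass and still miss knockdown effects on native GLUT4. She should deplete about ten known regulators in reporter and parental adipocytes together, measuring surface HA and native surface GLUT4 respectively, plus surface transferrin receptor in both. After dividing by non-targeting controls, she should regress reporter-line responses on parental responses. A flat GLUT4 slope with a receptor slope near one implicates the reporter. Redundancy is premature until she retests her effectors on native GLUT4 in parental cells.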